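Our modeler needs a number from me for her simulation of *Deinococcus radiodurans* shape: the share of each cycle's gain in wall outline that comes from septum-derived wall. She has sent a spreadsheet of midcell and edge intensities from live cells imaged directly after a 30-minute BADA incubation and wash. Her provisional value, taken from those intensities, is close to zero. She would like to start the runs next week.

That zero would wrongly freeze her septa, which grow despite taking up essentially no BADA in such a pulse. I need lengths. I will relabel with a Nile Red counterstain, confirm red-only septa, and image newly separated pairs before and after one normal doubling. I will compare one starting cell's green wall and red-only septum with the corresponding stretches around a daughter pair, omitting the new septum. Assuming BADA stays in place, her number is the gain in red-only length divided by the combined gain in red-only and green lengths.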